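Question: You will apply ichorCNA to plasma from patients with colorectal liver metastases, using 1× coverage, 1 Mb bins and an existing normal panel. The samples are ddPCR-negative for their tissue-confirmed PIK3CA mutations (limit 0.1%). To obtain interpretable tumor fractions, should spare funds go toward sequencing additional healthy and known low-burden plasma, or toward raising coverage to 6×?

Model answer: The samples are defined by the absence of one signal, and will be measured through another. A limit belonging to the first does not transfer to the second, and collecting more data reduces random noise without necessarily removing background.

Choosing depth assumes that PIK3CA-negative plasma holds only traces of tumor DNA, which extra reads will resolve. Yet ichorCNA can plateau near 5% even at 6× with low-purity settings. Elsewhere, for untested reasons, it reads zero despite tumor DNA. Without controls, background could be reported as burden, or real signal dismissed as impossible.

Fund the additional plasma. Keep the healthy samples out of the panel, establish the patients' low burden independently, and use both to measure the floor. Report estimates on it as unquantifiable. Because a negative at one locus does not cap tumor fraction, regard estimates well above it as plausibly real, and compare their profiles with matched tissue.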